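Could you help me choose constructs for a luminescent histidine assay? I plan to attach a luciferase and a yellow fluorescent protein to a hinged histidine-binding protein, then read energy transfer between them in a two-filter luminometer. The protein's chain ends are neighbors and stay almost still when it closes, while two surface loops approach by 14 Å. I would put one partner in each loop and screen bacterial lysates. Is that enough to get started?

Also build a library with the partners fused to the chain ends. Transfer depends on orientation as well as distance. In the ADP-binding protein ParM, fluorescent proteins on adjacent termini give a modest working sensor and more bacterial screening candidates than insertions in loops closing about 20 Å. That ranking may not extend to your protein or luciferase, but if it does, your plan omits the better source of hits. Screen equal numbers of desalted lysates, with and without histidine, at fixed pH. Retest purified hits beside a nonbinding mutant, and develop whichever design responds better.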